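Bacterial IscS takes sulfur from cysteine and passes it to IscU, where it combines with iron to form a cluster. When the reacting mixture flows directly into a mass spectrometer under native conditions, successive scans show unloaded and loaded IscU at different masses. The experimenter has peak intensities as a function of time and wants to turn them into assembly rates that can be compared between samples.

Each scan samples chemistry that has been proceeding in the spray solution. We can therefore write v(spray) = R × v(reference), where v is an initial rate and R is the share of activity retained in that solution. The procedure follows from keeping R high and measuring it.

1. Choose a medium that permits turnover. Ammonium acetate, the default, gives clean spectra but inhibits assembly, and sluggish sulfur delivery could make different samples look alike. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, working below 2 ppm oxygen.

2. Make the scaffolds comparable. Zinc blocks iron binding, so deplete it equally from every IscU preparation.

3. Fix the composition. Mix 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, then initiate with 0.2 µM IscS. Extra enzyme compensates poorly for a low R because it produces obscuring +32 Da sulfur adducts. IscU above about 15 µM may clog the nebulizer, depending on the source.

4. Determine R, which is below one even for formate. Monitor the mixture anaerobically at 456 nm, or by circular dichroism, beside a duplicate in 50 mM Tris, 150 mM NaCl, pH 8.0. Convert absorbance using ε = A/(IscU concentration × path length). Then R ≈ initial slope in formate/initial slope in Tris. Any variants should rank alike in both.

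5. Infuse a fresh mixture immediately after initiation, note the dead time, and collect scans for 25–30 minutes. Plot cluster-bound signal/total IscU signal against time since mixing. Compare this curve with the optical one before taking its initial slope.

6. Verify the product. A [2Fe-2S] cluster adds roughly 174–176 Da, plus about 2 Da with iron-57 or 4 Da with sulfur-34 cysteine. Sulfur adducts alone do not establish assembly.

Because every slope still contains R, present the results as comparisons within formate rather than physiological rates.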